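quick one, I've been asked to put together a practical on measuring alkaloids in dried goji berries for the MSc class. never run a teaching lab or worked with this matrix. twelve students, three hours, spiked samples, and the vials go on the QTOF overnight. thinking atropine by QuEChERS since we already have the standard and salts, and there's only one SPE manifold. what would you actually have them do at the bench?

Your QuEChERS plan suits the class. I'd have six pairs each prepare an unspiked sample, a known spike and an unknown. Grind the berries frozen beforehand, as they turn sticky, and preweigh 2 g portions.

Students spike at 250 µg/kg (50 µL of 10 µg/mL atropine), add 10 mL acetonitrile, shake for 30 minutes, add the salts (about 1.6 g), shake immediately for one minute and centrifuge for five at about 3,000 g. They then clean 1 mL with PSA and magnesium sulfate, spin, dilute fivefold with 0.1% aqueous formic acid and filter. Full recovery gives 10 ng/mL.

Have each pair also spike diluted blank extract at 10 ng/mL. Comparing it with their known spike gives recovery, and comparing it with a solvent standard gives the matrix effect.

Allow 20 minutes for briefing, 100 for extraction and 30 for vials and clearing up, leaving 30 for centrifuge queues. Prepare the dilute spiking solution and calibrants (1 to 25 ng/mL) yourself. Roughly 35 injections will fit overnight, reading atropine at m/z 290.175.

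Run it the week before, with and without the customary soak (10 mL water for 15 minutes, full dose of salts). With citrate salts, water can lower the signal, probably because protonated atropine stays in the aqueous layer. Sugary berries may clump without it, though, so use whichever recovers more. If both are poor, soak, use unbuffered salts and add ammonia to about pH 9 just before partitioning. Keep those data so the class has results even if the QTOF stops.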